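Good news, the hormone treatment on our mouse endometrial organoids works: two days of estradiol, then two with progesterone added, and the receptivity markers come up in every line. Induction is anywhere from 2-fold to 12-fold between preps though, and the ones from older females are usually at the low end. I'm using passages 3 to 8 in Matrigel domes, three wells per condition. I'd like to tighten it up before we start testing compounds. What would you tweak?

I'd first standardize donor age and the state of the cultures when hormones go on. Your protocol works, and the weaker response in older females may well be real biology, with passage and density adding spread.

1. Use donors aged 8 to 12 weeks, collected at the same cycle stage. Keep older lines as a separate comparison.
2. Bank two or three good responders at passage 2 or 3 and test at passages 4 to 6, which limits drift.
3. Seed counted cells, starting around 5,000 per 20 µl dome, with 10 µM Y-27632 for the first two days. Begin estradiol at a consistent organoid size, usually around day 4.
4. Stick to one lot of Matrigel and growth factors, especially any conditioned medium, since Wnt activity affects differentiation. Use phenol red-free medium, and remember that standard B27 and N2 contain progesterone.
5. Keep your working doses (10 nM estradiol and 1 µM progesterone are typical), but refresh daily from single-use stocks, match the solvent and harvest at a fixed hour.
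6. Include vehicle and estradiol-only wells on every plate, and normalize to two stable reference genes.

Before changing anything, plot your existing delta Ct values for control and treated wells separately, by age and passage. If treated values agree and baselines wander, much of your range comes from dividing by a small, noisy number. Then run two young and two old lines side by side at matched passage and density, measuring Esr1 and Pgr after priming. If the old lines still lag, treat age as a biological variable. If replicate wells disagree, look at seeding and pool two or three domes per sample.

Some variation will remain, so express compound effects as a percentage of each line's own hormone response, with the mouse as your replicate. Set a plate acceptance threshold beforehand, perhaps 4-fold induction, and include 1 µM mifepristone as a reference inhibitor.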